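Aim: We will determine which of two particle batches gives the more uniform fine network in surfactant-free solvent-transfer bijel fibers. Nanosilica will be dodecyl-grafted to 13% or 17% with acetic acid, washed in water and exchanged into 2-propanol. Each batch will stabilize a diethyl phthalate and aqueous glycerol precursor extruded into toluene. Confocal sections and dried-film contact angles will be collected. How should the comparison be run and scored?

Set the 13% batch to pH 8 and the 17% batch to pH 7 with 0.1 M NaOH while both are still in water. Then centrifuge and redisperse each twice in 2-propanol. Both pairings give sub-micrometer pores.

Washing alone would make this a poor comparison. Three washes leave the particles close to pH 3, where 13% grafting gives pores about an order of magnitude larger than it can achieve. A shared pH of 7 would also handicap that batch, leaving central pores of several micrometers.

The primary outcome will be pore size against distance from the fiber center, with aligned water cavities scored separately. For imaging only, toluene will be replaced by hexane containing 5 vol% pentanol and saturated with cetyltrimethylammonium bromide and Nile Red, since plain hexane can disintegrate fibers.

Contact angles will not enter the ranking, as they shift little between pH 3 and 9. If the refinement comes from extra negative charge retained in the alcohol, as seems likely, the films are missing the property that matters.

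We will select the grafting and pH pairing with the finer, more even center-to-edge profile.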